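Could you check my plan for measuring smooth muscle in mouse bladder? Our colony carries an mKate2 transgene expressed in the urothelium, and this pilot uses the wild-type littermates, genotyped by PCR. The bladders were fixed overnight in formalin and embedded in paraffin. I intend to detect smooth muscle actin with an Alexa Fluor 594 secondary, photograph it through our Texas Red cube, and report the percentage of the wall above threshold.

Your blocks come from wild-type littermates, so they contain no mKate2, and Alexa Fluor 594 is a suitable choice. Genotype matters because mKate2 can keep fluorescing through formalin fixation, paraffin embedding and dewaxing. In a carrier, expressing cells could appear through the Texas Red cube and be counted as stain. Your animals have no reporter to contribute, so go ahead as planned.

1. Dewax, rehydrate and stain the sections together, using the retrieval conditions recommended for your antibody.
2. Include a section without primary antibody to show autofluorescence and nonspecific secondary binding.
3. Choose an exposure that does not saturate the brightest muscle, and keep it for every slide.
4. Set one threshold that leaves the control almost empty, and check that the selected pixels follow the muscle bundles in stained sections.
5. Outline the bladder wall, excluding the lumen, folds and tears. Divide the positive area by the outlined area and multiply by 100.

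Average the fields from each bladder so that every mouse contributes one value.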